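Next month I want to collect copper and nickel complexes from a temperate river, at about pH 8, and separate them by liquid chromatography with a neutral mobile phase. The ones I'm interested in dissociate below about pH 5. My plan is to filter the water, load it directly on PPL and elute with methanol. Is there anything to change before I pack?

If I simply wanted more metal from this river, I'd load at pH 2, where PPL recovers about twice as much copper and nickel. But my complexes come apart below pH 5, so acid would destroy them before they reached the cartridge. Whatever produces the extra yield, it can't replace the species I'm trying to separate. A smaller metal total is acceptable here. I'll run blanks at the river's pH, record that pH with the results, and load the water unacidified as planned.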